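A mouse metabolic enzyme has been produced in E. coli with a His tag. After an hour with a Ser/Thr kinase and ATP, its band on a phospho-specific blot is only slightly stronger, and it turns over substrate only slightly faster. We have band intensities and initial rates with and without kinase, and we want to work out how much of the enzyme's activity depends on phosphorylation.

Consider a simple model with one regulatory site. The enzyme spent hours in bacteria that have their own Ser/Thr kinases, so some fraction p may already carry phosphate. Our kinase modifies a fraction f of the vacant sites, raising occupancy to p + f(1 − p).

Let u and v be the specific activities of unmodified and modified enzyme. Then:

Activity as purified = u + p(v − u).

Gain with kinase = f(1 − p)(v − u).

A small gain could therefore mean that phosphate hardly matters, that the kinase is inefficient, or that p is near one. Our two samples cannot separate these. We must drive p toward zero to measure u, then restore phosphate to show that any loss was not damage. This gives the procedure, with conditions to adjust as needed.

1. Dialyze against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, with salt if required, and save an untreated aliquot.
2. Treat with lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, at a dose beyond which the signal falls no further. Carry a mock throughout.
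3. Repurify to remove the phosphatase.
4. Incubate stripped enzyme with active or dead kinase for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂ or the kinase's preferred metal, 1 mM DTT and 0.2 mM ATP.
5. For every sample, divide phospho-signal by His signal and measure the rate at equal enzyme amounts.

If signal and rate drop and then recover, phosphate probably promotes activity, and 1 − (stripped rate/mock rate) estimates the dependent share. An unchanged rate after verified stripping means phosphate is dispensable in this assay. A persistent signal suggests nonspecific binding or buried sites.

Evidence for host phosphorylation is thin, and p may be zero, which intact mass spectrometry can check. A strict requirement needs site mapping and mutagenesis.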